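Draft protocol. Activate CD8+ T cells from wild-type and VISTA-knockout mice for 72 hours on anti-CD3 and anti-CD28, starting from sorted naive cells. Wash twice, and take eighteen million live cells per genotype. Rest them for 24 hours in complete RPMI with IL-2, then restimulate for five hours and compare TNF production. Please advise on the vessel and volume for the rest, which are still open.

Comments. Unequal proportions of memory cells would ordinarily be a concern, but sorting naive cells deals with it.

The open item matters because it sets the cells' surroundings just before the comparison. A normal control is useful only while it still has what the mutant lacks, and routine culture doesn't guarantee that. If someone fills this blank with a customary 1 × 10⁶/mL, the wild-type cells will enter the assay staining like knockouts, and a real difference in TNF could be missed.

Although activation is easily blamed, these cells keep surface VISTA for at least 72 hours when dense. They lose it within 24 hours below about 3 × 10⁶/mL, by an unknown mechanism. Treat that threshold as a starting point, and add these steps:

1. Resuspend each eighteen million live cells in no more than 6 mL, matching the genotypes.
2. Dispense 200 µL per well into 96-well plates.
3. Monitor viability and medium colour, and feed by partial exchange at constant volume.
4. Restimulate at the same density.
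5. Stain spare wells before the rest, after it and at harvest. Interpret a null result only if wild-type VISTA remained above the knockout background.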